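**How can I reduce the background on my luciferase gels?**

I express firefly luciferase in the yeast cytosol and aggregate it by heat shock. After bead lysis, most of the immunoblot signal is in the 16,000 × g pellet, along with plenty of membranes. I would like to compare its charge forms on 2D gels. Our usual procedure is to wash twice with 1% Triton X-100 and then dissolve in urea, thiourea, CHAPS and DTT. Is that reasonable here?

**Best answer**

Yes, go ahead with the washes. Triton becomes a concern when misfolded, disulfide-linked proteins are anchored in the membranes being washed. It can then produce larger aggregates that resist focusing buffer, probably because uncovered transmembrane segments stick together. Your luciferase is cytosolic and has no such segment. The membranes are simply contaminants that sediment alongside it, and detergent is a sensible way to reduce them.

Resuspend the pellet thoroughly in cold lysis buffer containing 1% Triton, collect it with your usual spin, and repeat. Rinse once in a low-salt buffer without detergent, since carried-over salt interferes with focusing. Drain well, then mix for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Do not heat this mixture, as carbamylation would create artificial charge forms. Clarify it, add ampholytes to 0.5%, and load your strip.

As with any new preparation, keep the washes and final residue the first time, and blot them beside the extract to see where the luciferase went.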